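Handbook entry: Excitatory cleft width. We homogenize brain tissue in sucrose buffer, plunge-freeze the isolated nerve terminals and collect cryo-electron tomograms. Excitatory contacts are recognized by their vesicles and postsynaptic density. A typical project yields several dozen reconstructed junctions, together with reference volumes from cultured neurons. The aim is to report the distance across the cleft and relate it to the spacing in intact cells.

1. Freeze the supernatant from an 800 g, 10-minute spin. It contains terminals attached to open postsynaptic patches (synaptosomes) and to sealed compartments (synaptoneurosomes), so both share their tissue source and handling.
2. Trace every postsynaptic membrane before measuring, and label it open, sealed or uncertain. This step matters most, because open patches can sit about 30% farther away than in intact synapses, roughly 40 versus 31 nm, despite a normal-looking density.
3. Report the classes separately, since a pooled mean depends on their proportions.
4. Subtract sealed from open widths within each preparation, and see whether the difference repeats. Evidence for widening is limited, and it may not apply to purified terminals returned to saline.
5. Compare sealed terminals with intact synapses using identical membrane landmarks. They are your internal control and should stay close, around 32 nm. If both isolated classes deviate, examine buffers, tissue source and measurement settings.
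6. Take native distances from intact synapses or sealed terminals that match them. Keep synaptosomes for receptor averaging, where their thinness helps.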